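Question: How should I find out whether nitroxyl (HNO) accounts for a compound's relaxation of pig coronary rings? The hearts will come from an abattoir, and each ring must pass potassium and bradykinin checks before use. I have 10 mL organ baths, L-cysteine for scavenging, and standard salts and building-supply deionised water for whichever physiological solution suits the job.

Best answer: People will warn you about damage in transit, but your viability checks screen for that.

Think instead about reading a mediator's identity from its sensitivity to a trapping agent in an untried system. Insensitivity means little until you know that the agent works there, because minor constituents of a solution can divert a reactive mediator into an active form that isn't trapped. Metals from your water or salts could do that to HNO, leading you to exclude it mistakenly.

In healthy rat mesenteric arteries, 3 mM cysteine, just added, can fail to block the HNO donor Angeli's salt in chelator-free Krebs, while EDTA restores the block. Copper-dependent conversion to nitric oxide is the likely reason. The evidence is narrow, so for pig coronaries treat this as a possibility to check.

Choose Krebs with about 26 µM EDTA. Record full curves to your compound and Angeli's salt, each alone and five minutes after 3 mM cysteine. A working assay should show a rightward shift or smaller maximum for Angeli's salt, and without that, a null for your compound is inconclusive. Repeat this control in any disease group you add. If your compound is inhibited too, report HNO involvement as supported but unproven.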